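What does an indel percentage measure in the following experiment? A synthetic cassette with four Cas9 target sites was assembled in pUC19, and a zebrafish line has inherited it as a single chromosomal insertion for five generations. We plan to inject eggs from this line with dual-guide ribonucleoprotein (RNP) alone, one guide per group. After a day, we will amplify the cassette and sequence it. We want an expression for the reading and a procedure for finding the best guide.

The usual approach is to amplify from whole-embryo lysate, and its flaw appears when the target is an injected plasmid: too little editing is detected. Practical experience in zebrafish, rather than a documented comparison, is the basis for isolating nuclei in that case.

To model the likely cause, let N be the nuclear target copies, f their edited fraction, and U the unedited copies elsewhere. PCR samples both pools, so

reading = fN / (N + U).

A large U depresses the reading, whether those copies lie in cytoplasm, in yolk or outside cells. Purifying nuclei reduces U.

Here the cassette is inherited on a chromosome and only RNP is injected. There is no free target plasmid anywhere, so U = 0 and the reading equals f. The cassette is simply a genomic target.

Inject the standard 1.5 fmol of RNP. At 24 hours, digest whole embryos in proteinase K lysis buffer at 55°C for 2–3 hours and heat to 95°C for 10 minutes. Amplify, Sanger sequence, run TIDE, and choose the guide with the highest crude-lysate value.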